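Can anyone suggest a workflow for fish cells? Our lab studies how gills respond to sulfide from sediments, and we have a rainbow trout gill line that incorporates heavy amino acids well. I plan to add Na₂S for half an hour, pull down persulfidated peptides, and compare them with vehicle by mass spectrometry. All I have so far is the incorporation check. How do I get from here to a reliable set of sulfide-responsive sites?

First find out whether that exposure changes anything you can measure. Sulfide does not react directly with reduced thiols, and one short dose can leave the site ratios essentially flat. Polysulfide, or a slow donor given for hours, can raise most sites in the same assay. With only your two conditions, a true negative would look just like a broken pull-down.

Trout cells may differ, because the site-level evidence comes from a single human line and other labs have mixed results. Sulfide salts clearly boost total persulfidation in some cells treated for 1 to 24 hours. The reason for the disagreement is untested, so check your own system.

1. Pilot Na₂S and Na₂S₄, each against vehicle. Try 200 μM for 30 minutes for the polysulfide, and keep this positive control in later runs.
2. Stop the cells with trichloroacetic acid, denature, and label with iodoacetyl-biotin. Mix heavy with light, digest, and set aside some input.
3. Bind to streptavidin, elute with TCEP, and alkylate with iodoacetamide. Ordinary thiol peptides stay bound.
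4. Divide every ratio by the median for non-cysteine peptides in the input. Don't center the eluate, or a general rise will vanish.
5. Drop eluted peptides without cysteine, which may exceed 40%. Use four replicates with label swaps and keep sites measured in three. Look for increases of at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios. Distrust a handful of hits unless they survive multiple-testing correction.
6. Check disulfide-linked false positives by counting bead-retained peptides with both alkylation labels. Expect around 1-2%.

If both donors look flat, troubleshoot your reagents, enrichment and normalization. If polysulfide alone moves, your pulse probably caused no detectable induction, although rare sites and other responses remain possible. Measure total persulfidation in identically treated cells as a cross-check. Since sulfide itself is your subject, then vary its dose and duration in cells, as purified proteins can mislead.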